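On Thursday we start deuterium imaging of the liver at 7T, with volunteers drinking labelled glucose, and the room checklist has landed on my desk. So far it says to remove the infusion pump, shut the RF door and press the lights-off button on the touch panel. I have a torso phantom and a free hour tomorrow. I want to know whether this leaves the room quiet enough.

I should add isolating the lighting at its circuit breaker, unless the button proves just as quiet. Dark lamps can have live power supplies, whose interference would survive a simple on/off comparison unnoticed.

Facilities can locate the breaker, possibly in the technical room, and confirm that we may use it without losing safety systems or volunteer monitoring. Tomorrow I will repeatedly record phantom noise at 46 MHz, without transmitting or changing settings, with lights on, button off and breaker off. Breaker-off is my baseline. The benefit depends on the room, so that test decides the checklist.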